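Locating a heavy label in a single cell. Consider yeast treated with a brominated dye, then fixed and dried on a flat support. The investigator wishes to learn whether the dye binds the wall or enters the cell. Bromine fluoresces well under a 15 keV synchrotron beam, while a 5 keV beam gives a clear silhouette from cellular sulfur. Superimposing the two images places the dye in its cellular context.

Such an overlay assumes that the specimen keeps its shape, which fixation and drying do not guarantee. Cells can contract while being scanned at 5 keV, possibly because they absorb about ten times the dose delivered by the same fluence at 15 keV. If the silhouette is recorded first, dye on the retreating wall may later appear within it. Registration on the support compensates only for movement of the whole sample.

The working rule is therefore to image the label first and the silhouette last. Photograph the cells, focus on unwanted neighbours, and collect full 15 keV spectra from every cell of interest. Only then change to 5 keV, dwelling just long enough to define the edge, and finish with another photograph.

Once the maps are fitted and registered, the sulfur edge should match the first scan's zinc edge to about a beam width. If it does not, reduce the dose or use the earlier boundary.

Contraction is poorly quantified and is not seen everywhere. Test for it by imaging one spare cell twice.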